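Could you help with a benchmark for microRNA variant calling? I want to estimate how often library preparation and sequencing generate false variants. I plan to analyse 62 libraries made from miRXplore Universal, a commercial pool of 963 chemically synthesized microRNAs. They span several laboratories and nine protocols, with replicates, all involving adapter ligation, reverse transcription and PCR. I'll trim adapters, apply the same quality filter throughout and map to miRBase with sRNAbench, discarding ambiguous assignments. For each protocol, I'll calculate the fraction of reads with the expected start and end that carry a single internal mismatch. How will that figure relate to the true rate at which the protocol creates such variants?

The comparison here is between each read and its miRBase sequence, so I have to ask whether the molecules matched that sequence before the protocol touched them. Chemical synthesis is imperfect. Its commonest faults, truncations and deletions, are mostly removed by requiring the expected ends. But full-length molecules with substitutions, deaminated bases or chemical damage that causes miscopying will pass. They give high-quality base calls, so the quality filter won't remove them.

Would there be enough to matter? As a rough illustration, defects at 0.05% to 0.1% per base would put a mismatch in 1% to 2% of 22-nucleotide molecules. Reverse transcription, PCR and filtered sequencing at a combined 0.1% to 0.3% per base would affect roughly 2% to 6%. I don't know this pool's defect rate, but the contributions could well be comparable, especially for the cleanest protocols.

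Nor does this error average away across 62 libraries, since they all use the same product. It should largely cancel in absolute differences between protocols, while compressing their ratios. Even that cancellation is approximate, because lots may differ, ligation favours different sequences, and reverse transcriptases treat damaged bases differently. Discarding ambiguous or multiply mismatched reads loses some real protocol errors, but probably only a small proportion, which I wouldn't count on to balance it.

I therefore expect your figure to overestimate the rate at which each protocol creates these variants. Report it as the combined synthesis, preparation and sequencing mismatch rate, an approximate upper bound on the protocol's contribution. The size of the excess needs measurement. I would compare the same microRNAs in biological libraries made with the same protocols, excluding known editing sites and polymorphisms. Fewer mismatches there, together with pool-specific substitutions recurring across protocols, would point to the standard's own contribution.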